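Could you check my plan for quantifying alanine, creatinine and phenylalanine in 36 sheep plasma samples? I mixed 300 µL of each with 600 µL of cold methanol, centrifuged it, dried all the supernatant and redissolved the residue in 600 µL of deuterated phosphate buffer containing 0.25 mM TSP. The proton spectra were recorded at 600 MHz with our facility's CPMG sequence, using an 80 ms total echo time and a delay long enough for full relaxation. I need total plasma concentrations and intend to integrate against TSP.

Integrating against TSP is right for these samples.

CPMG concentrations need extra care when protein is in the tube. In intact plasma, metabolites exchanging rapidly on and off albumin give broadened, weakened peaks, and the excess width is used to estimate the missing signal. TSP binds albumin too, which spoils it as a reference. Your methanol step precipitated the protein and released reversibly bound metabolites, and you added TSP afterwards. You therefore have no binding loss to correct and can proceed as usual.

1. Process all spectra with the same apodization, correct the phase and baseline, and set TSP to 0 ppm.

2. Integrate the TSP singlet, which represents nine protons. Then integrate the alanine doublet near 1.48 ppm for three protons, the creatinine singlet near 3.05 ppm for three, and the phenylalanine signals between about 7.3 and 7.45 ppm for five. Use peak fitting where neighbors intrude, particularly creatine beside creatinine.

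3. Calculate the concentration in the tube as 0.25 mM × (metabolite area / TSP area) × (9 / number of metabolite protons).

4. Multiply by two, because the material from 300 µL of plasma ended up in 600 µL. An alanine area one fifth that of TSP would mean 0.15 mM in the tube and 0.30 mM in plasma.

5. Run a mixture of known concentrations with the same settings. This checks your TSP stock and shows whether ordinary relaxation during the echo train affects the area ratios appreciably.

6. Take a blank and a pair of spiked and unspiked plasma aliquots through the preparation. These reveal contamination and handling losses, including liquid left in the pellet.

Report the values as plasma concentrations measured after methanol extraction, and give the recovery and acquisition settings alongside them.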